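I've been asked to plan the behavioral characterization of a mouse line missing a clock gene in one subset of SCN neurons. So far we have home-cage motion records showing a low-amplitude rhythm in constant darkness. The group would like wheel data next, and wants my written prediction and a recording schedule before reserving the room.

My instinct is to promise crisper rhythms, since normal mice run so precisely. But AVP-neuron Bmal1 knockouts argue against that. Their weak home-cage rhythm usually lasts, while their running starts out split and long in period, then mostly dissolves after some 10–20 days in the dark. If our line behaves similarly, few will be rhythmic on wheels at the end. Were it a robust mutant with a shifted period, I'd expect the assays to agree.

So duration comes first. A fortnight could miss the loss, and I'll request 28 days. Each mouse gets an actogram and two chi-square periodograms, covering ten days at either end, since a pooled analysis could pass on the early days alone. I'll tabulate the rhythmic fraction for both, after checking that controls pass and mutants run enough.

The evidence is thin, differs across labs, and doesn't prove that wheels cause the loss. To check for ourselves, I'll leave the motion sensors running and house a parallel group without wheels. Even arrhythmic behavior won't prove the SCN has stopped.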